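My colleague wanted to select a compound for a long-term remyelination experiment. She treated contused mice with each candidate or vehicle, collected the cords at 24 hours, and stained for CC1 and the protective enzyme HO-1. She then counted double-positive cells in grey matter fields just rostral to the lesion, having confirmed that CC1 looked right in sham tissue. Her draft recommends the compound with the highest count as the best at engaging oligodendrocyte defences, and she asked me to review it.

This ranking may reflect neuronal HO-1. Contusion can make nearby grey matter neurons CC1-positive within a day, which sham tissue cannot reveal. How many are affected is poorly known, so she should measure it by co-staining with NeuN, remembering that injury can weaken that marker. She should then rank the compounds again on HO-1 positivity per mouse in cells carrying both CC1 and nuclear SOX10. White matter, where CC1 remains usable, should be scored separately. Until then, her grey matter cells are unidentified and cannot justify choosing a compound for oligodendrocytes.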